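Evidence that something is present overstates success whenever success requires more than presence. In antibiotic-treated mice fed donor faeces, total gut bacteria rebound within days, as they do without any transfer. A donor-like community takes about a week, so counting bacteria declares the job finished too soon.

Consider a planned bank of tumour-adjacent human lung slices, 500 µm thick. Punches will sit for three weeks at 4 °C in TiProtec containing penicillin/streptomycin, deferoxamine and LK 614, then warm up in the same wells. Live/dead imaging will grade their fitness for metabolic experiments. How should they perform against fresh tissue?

The grade is a head count, and head counts include members that cannot do the required work. Membrane-intact cells correspond to bacterial load, and metabolic recovery to the right community. The images will therefore flatter the bank.

Expect about a third of fresh activity, against roughly 60% without the two iron chelators. This penalty is absent at two weeks and reaches fivefold at four, yet live/dead staining misses it. The evidence covers few donors, and depletion of needed iron is only a possible explanation.

The mice catch up if given time, but no such recovery is established for slices, so the remedy lies in the solution. Leave out deferoxamine and LK 614. To confirm the choice, randomize each donor's punches between both formulations for the full three weeks, rewarm for three hours at 37 °C, and compare two-hour Alamar Blue signals as percentages of fresh baseline.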